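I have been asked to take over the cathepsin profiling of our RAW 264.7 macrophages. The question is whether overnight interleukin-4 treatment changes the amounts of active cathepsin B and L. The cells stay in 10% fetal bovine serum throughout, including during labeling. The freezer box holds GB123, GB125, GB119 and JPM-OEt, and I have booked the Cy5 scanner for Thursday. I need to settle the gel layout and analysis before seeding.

The serum is what I need to think about first. My instinct says that GB125, an amide with no reactive warhead, should leave nothing after SDS treatment. But it labels albumin strongly, as does GB123, and that fluorescence travels through a denaturing gel. I should therefore expect a prominent band around 66 kDa with both. Seeing it would not justify throwing out the stocks, and seeing it with GB123 would not mean I had found a large protease.

That leaves me needing two controls. JPM-OEt will tell me whether a band depends on protease activity, and GB125 will tell me whether it depends on the warhead.

For both untreated and stimulated macrophages, I will give 50 µM JPM-OEt or 0.1% DMSO for an hour, followed by four hours with 1 µM of each probe in separate wells. Adding a vehicle-only well makes seven lanes per condition. I will wash consistently, match protein loading and image the gel uncropped.

I expect almost nothing from vehicle. GB123 should show B and L at about 24–35 kDa beneath albumin, and with inhibitor those lower bands should mostly disappear while albumin stays. GB125 should show just the upper band. Quenched GB119 should show that band only faintly, apparently because albumin leaves the quencher attached. It is my fallback for troublesome background, although it reports mainly L and could miss B.

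I will box individual bands, counting only those that fall with inhibitor and are missing with GB125. If the amide lights up anything at cathepsin size, I will investigate before scoring. Summing lanes would exaggerate activity and make inhibition look incomplete. I will record albumin separately, since there is no established ratio to borrow.

The evidence behind all this is thin and covers one probe family. To check the serum origin myself, I can compare washed cells labeled without serum, although that check has not been validated.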